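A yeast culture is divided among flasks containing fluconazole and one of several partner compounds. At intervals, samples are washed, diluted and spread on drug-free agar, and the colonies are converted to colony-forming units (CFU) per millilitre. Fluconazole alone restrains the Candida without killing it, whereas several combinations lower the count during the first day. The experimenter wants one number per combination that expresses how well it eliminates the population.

Fluconazole permits tolerance, a slow growth above the inhibitory concentration that takes days to emerge. Each count therefore reflects both death and the multiplication of survivors.

Let L₀, Lmin and L₇₂ be the log₁₀ counts at the start, the lowest point and 72 h. The fall is L₀ − Lmin, and the rebound is L₇₂ − Lmin. Subtracting gives the reduction that lasts:

Net kill = (L₀ − Lmin) − (L₇₂ − Lmin) = L₀ − L₇₂.

An early kill rate describes only the fall. Partners with equal falls can have very different rebounds, and scaling to cyclosporin A cannot supply the missing term, especially as its own cultures can regrow.

It follows that one should count at 0, 24, 48 and 72 h and rank by net kill, taking three logs as fungicidal. Starting at 10⁵ CFU/ml and plating 100 µl undiluted gives four measurable logs. Cultures below that range are tied, though not necessarily sterile. Regrowth is documented under few conditions, so check whether each rebound exceeds the variation between replicates.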